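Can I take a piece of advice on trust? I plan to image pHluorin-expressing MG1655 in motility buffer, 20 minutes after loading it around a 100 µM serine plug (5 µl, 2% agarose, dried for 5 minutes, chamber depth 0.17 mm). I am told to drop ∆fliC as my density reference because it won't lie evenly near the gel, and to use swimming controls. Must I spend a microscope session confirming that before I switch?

No, you can rely on it. Under exactly your conditions, ∆fliC cells leave an empty zone next to the agarose. That zone is no sign of repulsion, and using it as a denominator would overstate attraction. Its cause is unproven, but your choice of reference doesn't depend on the cause.

Spend the session on the real experiment. Alongside your test chamber, run MG1655 at a buffer-only plug and a background-matched ∆tsr mutant at a serine plug. Both swim and neither accumulates, so measure your response against those two.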